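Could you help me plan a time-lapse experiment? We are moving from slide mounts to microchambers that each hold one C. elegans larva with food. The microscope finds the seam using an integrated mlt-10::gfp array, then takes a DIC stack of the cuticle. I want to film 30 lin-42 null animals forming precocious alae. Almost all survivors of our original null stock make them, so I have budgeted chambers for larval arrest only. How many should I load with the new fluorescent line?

Settle the strain before the chamber count. The mlt-10::gfp array can itself prevent early alae in roughly three quarters of lin-42 nulls that reach the right stage. Most of your survivors could yield empty movies, and the remainder might be unrepresentative.

First, cross in elt-5::his-24::mCherry as an alternative tracking signal, since it appears to leave penetrance intact. Avoid scm::gfp, which suppresses almost completely. All three are hypodermal, so expression pattern cannot guide the choice.

Second, compare each marked mutant with the unmarked stock on uncrowded, well-fed plates. Examine at least 20 per strain by DIC at the L3 molt, noting absent, partial or complete alae. Apply Fisher's exact test to the fractions with any and with complete alae. These reporter effects are known for just one null allele, so yours needs checking.

Third, include unmarked mutants in a chamber pilot, focusing manually. Make sure their food lasts, because hunger also reduces the phenotype.

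Finally, calculate chambers as movies wanted ÷ (fraction that keep growing × that strain's measured penetrance). With a quarter growing and full penetrance, 30 movies require 120 chambers plus spares. Your current line could require around 500.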